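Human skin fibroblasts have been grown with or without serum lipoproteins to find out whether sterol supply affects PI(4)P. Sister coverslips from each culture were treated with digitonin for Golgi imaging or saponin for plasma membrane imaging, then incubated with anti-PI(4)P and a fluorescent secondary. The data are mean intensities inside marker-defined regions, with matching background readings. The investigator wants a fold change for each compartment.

Begin with how brightness arises. For compartment c under preparation p, a simple model is

I(c,p) = B(c,p) + k(c,p) × L(c),

where B is background, L is unoccupied lipid and k is the reagent's detection efficiency.

A compartment is measurable only where k is well above zero. For purified SNAP-P4C in ice-cold 0.5% saponin, following warm paraformaldehyde and glutaraldehyde, this holds at the Golgi, plasma membrane and endosomes at once. Using sister coverslips would then discard within-cell information for nothing.

These intensities come from an antibody, however. Its k is small at the Golgi in saponin and small at the plasma membrane in digitonin, so two preparations were correctly used.

Proceed with the ordinary calculation. Within one preparation, subtracting B leaves kL, and dividing by the control cancels k:

Fold change = mean(I − B) in deprived cells / mean(I − B) in control cells.

Compute the Golgi value from digitonin coverslips and the surface value from saponin coverslips. The cancellation assumes identical imaging settings, unsaturated signal and no effect of treatment on detection efficiency.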